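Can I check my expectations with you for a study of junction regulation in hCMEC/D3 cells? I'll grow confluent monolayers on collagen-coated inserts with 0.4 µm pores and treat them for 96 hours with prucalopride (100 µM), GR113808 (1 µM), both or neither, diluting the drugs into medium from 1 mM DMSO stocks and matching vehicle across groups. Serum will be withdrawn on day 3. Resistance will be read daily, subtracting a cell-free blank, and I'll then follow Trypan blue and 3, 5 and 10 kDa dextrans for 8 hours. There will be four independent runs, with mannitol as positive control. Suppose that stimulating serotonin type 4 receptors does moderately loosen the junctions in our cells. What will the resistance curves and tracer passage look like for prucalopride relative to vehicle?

Moderate junction loosening would normally lower resistance and speed tracer passage, provided the monolayer stays alive. Cell loss from four days of prucalopride could mimic that, but the larger threat here is its solvent. Reaching 100 µM from a 1 mM stock is a tenfold dilution, giving 10% DMSO in every vehicle-matched group. These cells usually tolerate roughly 0.1 to 0.5% for long exposures. At 10%, expect membrane damage, death and detachment, probably well before serum withdrawal. Matching the vehicle cannot help when it destroys the barrier you are measuring.

Use a more concentrated stock and preferably a lower dose. For example, 10 µM from a 10 mM stock gives 0.1% DMSO, should still saturate the receptor, and is easier for GR113808 to block. Confirm viability and coverage at 96 hours.

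As written, resistance will fall toward the blank in both prucalopride and vehicle wells, probably within a day or two. Trypan blue and all three dextrans will cross at close to cell-free rates, leaving no interpretable prucalopride effect.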